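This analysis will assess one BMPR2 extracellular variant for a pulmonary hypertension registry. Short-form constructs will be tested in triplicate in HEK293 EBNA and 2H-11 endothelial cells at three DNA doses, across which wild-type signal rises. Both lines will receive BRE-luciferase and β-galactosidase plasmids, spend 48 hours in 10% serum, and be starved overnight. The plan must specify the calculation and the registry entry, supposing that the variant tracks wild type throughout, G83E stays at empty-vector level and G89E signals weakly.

Each variant reading will be scaled to the controls from its own cell line and DNA dose. We will divide luciferase by β-galactosidase in every well, average the triplicates, and compute activity as (variant − empty vector)/(wild type − empty vector). G83E and G89E will be treated identically and plotted beside the variant, with individual wells shown.

A normal-looking result can mislead when it comes only from a protein-production line, since a variant can pass there and fail a reporter assay in other cells. Here the evidence already includes an endothelial line, with the same readout, timing and serum, over doses at which the response is still climbing. The binding-defective controls also show that the assay registers lost activity. The result can therefore be read at face value, and no further experiment is needed.

Given the supposed outcome, we will submit the activity values with this entry: "No signalling defect was detected for the short-form receptor in HEK293 EBNA or 2H-11 cells by serum-starved BRE-luciferase assay at three DNA doses."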